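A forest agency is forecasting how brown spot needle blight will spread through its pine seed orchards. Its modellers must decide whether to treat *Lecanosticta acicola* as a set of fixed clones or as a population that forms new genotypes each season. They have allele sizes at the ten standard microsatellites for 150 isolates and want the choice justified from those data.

Drop one of MD1 and MD11, and one of MD6 and MD10, before defining genotypes, clone-correcting and testing association. Each pair overlaps in the reference assembly, leaving at most eight independent loci.

The reason follows from r̄d = Σcov(j,k) / Σ√(var(j) × var(k)). For equally variable markers, this averages the correlations of between-isolate distances across marker pairs. Ten markers make 45 pairs. Under random mating, unlinked pairs contribute about zero, while each overlapping pair contributes up to one. Overlap alone can thus add 2/45, roughly 0.04, wrongly steering the forecast toward fixed clones.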